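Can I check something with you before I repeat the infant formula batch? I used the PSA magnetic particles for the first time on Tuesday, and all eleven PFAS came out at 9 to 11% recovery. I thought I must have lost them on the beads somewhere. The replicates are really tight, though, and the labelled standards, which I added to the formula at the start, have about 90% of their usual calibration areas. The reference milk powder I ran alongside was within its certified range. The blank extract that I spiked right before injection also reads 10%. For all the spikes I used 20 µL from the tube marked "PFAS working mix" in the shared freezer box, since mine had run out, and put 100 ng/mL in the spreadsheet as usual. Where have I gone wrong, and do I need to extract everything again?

You probably don't need to extract anything again. The shared tube is most likely 10 ng/mL rather than the 100 in your spreadsheet. The blank extract spiked just before injection also reads 10%, and that spike never touched the beads. Your labelled standards and reference powder show that the extraction and calibration worked, and 90% labelled areas rule out serious suppression.

To confirm it, dilute 20 µL of the shared mix in solvent to your usual final volume, add labelled standards and run it against your curve. Ask whoever made the tube or check their preparation record, too. If it is 10 ng/mL, you added 0.2 ng instead of 2 ng, and your recoveries become 90 to 110%. If it really reads 100, check the pipette you used and the spreadsheet's volumes and dilution factors.

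Once you have the documented concentration, recalculate and note the correction. Results for the unspiked formula stand as they are. You'd only need new spiked samples if your protocol requires the higher level, or if the lower spike was too close to your LOQ or the formula's own background. And get the concentration and date written on that tube before it catches someone else.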